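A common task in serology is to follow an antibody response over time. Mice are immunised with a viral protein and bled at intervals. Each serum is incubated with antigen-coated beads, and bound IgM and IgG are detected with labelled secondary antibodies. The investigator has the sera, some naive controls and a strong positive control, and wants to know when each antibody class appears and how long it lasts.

Most people would dilute untreated serum and trust the positive control. In mouse bead assays, however, active complement lowers signals roughly two- to tenfold at 1:20. Strong samples stay positive while weak IgM reads negative, so the response looks shorter. Dilution restores abundant IgG but not weak IgM. Heat serum once at 56°C for 30 minutes and test at 1:20, setting each class's cutoff from identically treated negatives. Results differ between laboratories, so compare weak sera and negatives under this and your usual preparation. Build the time course from heated serum.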